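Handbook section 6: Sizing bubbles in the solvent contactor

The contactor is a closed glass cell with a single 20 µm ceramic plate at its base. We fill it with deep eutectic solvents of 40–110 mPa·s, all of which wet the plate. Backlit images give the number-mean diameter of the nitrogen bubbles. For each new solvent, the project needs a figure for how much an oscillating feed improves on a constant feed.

1. Fit a clean, dry plate, and never condition it with the oscillator. Oscillation can shrink subsequent constant-feed bubbles by around a third, making the improvement look too small.
2. Complete all constant-feed imaging first, once size is stable. The plate can stay altered for half an hour, perhaps until dried, so alternating is unreliable.
3. Image the oscillating feed at equal outlet flow. Calculate the reduction against step 2, your only unaffected reference.
4. File later constant-feed images separately. This aftereffect is thinly documented, and comparing them with step 2 shows its size here.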